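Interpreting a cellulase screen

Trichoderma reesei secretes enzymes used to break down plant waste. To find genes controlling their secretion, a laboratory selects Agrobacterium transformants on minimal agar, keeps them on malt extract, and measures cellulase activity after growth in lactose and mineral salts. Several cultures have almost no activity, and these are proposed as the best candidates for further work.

Calling these strains secretion mutants could mistake starvation for regulation. Auxotrophs can survive minimal selection, perhaps fed by neighboring hyphae and bacteria, though this is unproven. Nearly all will then fail an assay lacking their nutrient, so even rare ones accumulate among hits. Obtain bacteria-free, single-spore isolates on rich agar. Spot equal numbers of washed spores separately on rich, minimal and screening media, including the parent, and compare after a week. Where only rich medium supports good growth, test whether amino acids, vitamins or nucleobases restore both biomass and cellulase activity.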